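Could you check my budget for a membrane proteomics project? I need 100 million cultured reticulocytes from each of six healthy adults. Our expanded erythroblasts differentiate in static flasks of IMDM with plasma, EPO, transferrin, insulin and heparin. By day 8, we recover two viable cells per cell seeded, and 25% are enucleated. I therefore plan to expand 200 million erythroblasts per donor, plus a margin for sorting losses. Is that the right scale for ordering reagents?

Your arithmetic is right, but test the basal medium before ordering. Your yield of 0.5 reticulocytes per erythroblast is probably limited by IMDM, whose nutrient and salt levels differ from blood even with plasma added. Human plasma-like medium (HPLM) can about double day 8 enucleation while increasing cell numbers, so you might need half as many starting cells or fewer.

1. Split erythroblasts from at least three donors between IMDM and HPLM, with matching density, supplements and feeds. This pilot matters because support for the switch comes from a single laboratory.
2. Give both arms 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. Less serum reduces enucleation. Leave out insulin and heparin, but if you retain 10% plasma instead, include 4 U/mL heparin against clotting.
3. If serum would complicate the proteomics, replace it with 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yields should be similar or slightly lower. Without a cholesterol source, viable counts drop within three days.
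4. Renew the medium on days 3 and 6. EPO is needed only until day 3, while transferrin and serum or its substitute must remain through day 6.
5. Collect around day 8. Cell numbers level off at days 6–8, even as the enucleated percentage climbs.
6. Count viable cells, excluding expelled nuclei below about 7 µm. Measure the CD235a-positive, DRAQ5-negative fraction and verify it on cytospins.
7. Calculate yield as viable count × enucleated fraction ÷ cells seeded. Using the better condition, seed 100 million ÷ (yield × fraction recovered after sorting) per donor.

Keep your expansion medium, since a benefit at that stage is unproven. Also name the differentiation base alongside your protein data, and bear in mind that deformability, oxygen binding and survival in vivo remain untested for the HPLM-grown cells.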